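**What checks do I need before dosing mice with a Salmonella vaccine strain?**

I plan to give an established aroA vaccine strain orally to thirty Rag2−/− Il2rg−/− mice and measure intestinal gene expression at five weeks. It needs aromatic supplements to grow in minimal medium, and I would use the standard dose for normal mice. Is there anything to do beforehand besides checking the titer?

Most people would plate it with and without supplements, but that only detects reversion or contamination. Intact auxotrophs can multiply and kill immunodeficient hosts, as Toxoplasma OMP does in Rag1−/− mice.

First give your oral dose to about four double knockouts and four wild-type controls. Watch past day 21, through your five weeks, with humane endpoints. Count organ bacteria in sick animals, then wash and replate them with and without supplements. Unsupplemented growth calls for new stock. Illness despite continued auxotrophy calls for another pilot with a different dose or strain. If all stay well, dose your thirty.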